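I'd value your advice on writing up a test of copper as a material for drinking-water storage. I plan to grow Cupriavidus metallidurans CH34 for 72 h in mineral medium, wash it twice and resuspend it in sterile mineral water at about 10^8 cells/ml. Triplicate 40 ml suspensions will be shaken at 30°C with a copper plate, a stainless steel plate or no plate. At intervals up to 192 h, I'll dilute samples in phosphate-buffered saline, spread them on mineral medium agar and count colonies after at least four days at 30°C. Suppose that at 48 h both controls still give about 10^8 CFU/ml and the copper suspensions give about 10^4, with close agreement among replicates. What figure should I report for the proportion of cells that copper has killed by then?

Going from 10^8 to 10^4 is a four-log drop, so the arithmetic gives 99.99%, and the steady controls tie that drop to copper. But what you've counted is cells that can form a colony on mineral agar, and calling the rest dead assumes that any living cell would do so.

I don't think that assumption is safe here. Copper stress in nutrient-poor water is a classic way of pushing bacteria into an injured or viable but nonculturable state. CH34 also carries extensive copper efflux and detoxification systems, so it is well equipped to stay alive and recover later. Could that really shift the figure much? If just a tenth of the cells were alive but not forming colonies, the kill would be 90%, with a thousand times more survivors than your plates suggest, and it could be far lower still. Close replicates won't help, since they would all miss the same cells, and four days of incubation needn't revive them.

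I'd run SYBR Green and propidium iodide counts on the 48 h samples, ideally with an activity stain, and try resuscitation after removing or chelating the copper. Dilute those samples enough to exclude regrowth from the remaining colony formers. Watch the later time points for a rebound too.

So you can't give a proportion killed from these data. Report a four-log, or 99.99%, reduction in culturable cells at 48 h, and say that their viability remains undetermined.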